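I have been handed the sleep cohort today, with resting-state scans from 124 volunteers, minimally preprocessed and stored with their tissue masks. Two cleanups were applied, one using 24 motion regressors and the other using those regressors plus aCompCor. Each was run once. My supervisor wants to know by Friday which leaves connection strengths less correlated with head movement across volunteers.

A motion benchmark inherits any randomness in the cleaning behind it, even across a whole cohort. That matters with ICA-AROMA, which starts randomly, especially when DiCER follows and amplifies the differences. There I would repeat everything from the ICA onward about ten times and report the mean and range.

My two pipelines, however, are deterministic on these stored inputs, so reruns would return the same numbers. One run each is enough. I will correlate every connection with mean framewise displacement, compare the signed means and median absolute correlations, and assess the differences with a paired participant bootstrap.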